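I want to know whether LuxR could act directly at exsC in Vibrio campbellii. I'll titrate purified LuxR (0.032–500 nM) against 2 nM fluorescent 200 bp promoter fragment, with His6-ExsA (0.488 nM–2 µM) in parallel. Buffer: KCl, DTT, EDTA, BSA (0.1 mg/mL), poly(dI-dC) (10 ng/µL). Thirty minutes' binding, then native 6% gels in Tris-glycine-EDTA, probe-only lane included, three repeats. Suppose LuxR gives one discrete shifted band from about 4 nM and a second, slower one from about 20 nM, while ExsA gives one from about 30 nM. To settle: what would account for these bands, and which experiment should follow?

I picture a LuxR dimer arriving in the tube. This is the TetR-family LuxR, so it needs no autoinducer to fold or bind DNA. DTT keeps it reduced, BSA limits losses to the walls, and EDTA removes nothing it requires. Over thirty minutes it should remain active, repeatedly sampling probe and competitor.

Could it simply be sticking to any DNA? The probe amounts to roughly 0.26 ng/µL, so LuxR meets about forty times more poly(dI-dC) by mass. Indiscriminate binding might give smears or ladders near the top of the titration, but it is a poor explanation for discrete bands at 4 and 20 nM.

Next the complex enters the gel, where the salt falls away and free protein separates from it. It could dissociate during the run, but that would weaken or smear a band, and would hardly create a sharp, slower one. ExsA, like many AraC-family proteins, may also be only partly active. With that, and with the probe close to the lowest effective LuxR concentration, I wouldn't treat the thresholds as dissociation constants, although the evidence for binding stands.

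I would read this as direct binding of both proteins to the exsC promoter fragment. LuxR most likely occupies one site first and a second as its concentration rises, while ExsA forms one resolved complex. A second LuxR dimer recruited onto the first is possible but less likely. I would do DNase I footprinting next, on the same fragment, at LuxR concentrations spanning both shifts and with ExsA in parallel. I'd expect two LuxR-protected regions, whose positions relative to the ExsA site and core promoter would suggest how it acts. Mutating those sites in binding and reporter assays would then test whether the binding regulates exsC in cells.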